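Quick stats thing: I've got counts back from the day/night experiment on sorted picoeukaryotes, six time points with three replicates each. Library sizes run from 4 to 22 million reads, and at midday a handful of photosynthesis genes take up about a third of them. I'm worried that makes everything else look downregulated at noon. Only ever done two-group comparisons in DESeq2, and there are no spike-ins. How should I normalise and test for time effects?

Use DESeq2's default normalisation, then a likelihood ratio test for time. Your worry applies to CPM or TPM, but DESeq2's size factors come from the median ratio across genes, so a handful of dominant transcripts barely moves them. Your range of library sizes is fine too.

Supply raw counts, make time a factor, and keep genes with at least 10 reads in three or more samples. With the design ~ time, run dds <- DESeq(dds, test = "LRT", reduced = ~ 1) and take padj < 0.05 as changing over the day. If the same three cultures were sampled throughout, use ~ culture + time with reduced = ~ culture. The fold change in that output describes only one comparison, so for specific pairs use results() with a contrast and test = "Wald".

To check the normalisation, make an MA plot of noon against midnight, where the bulk of genes should sit near zero. Size factors divided by library size should be about a third lower at noon, which is the correction working. Also run a PCA on vst() values to spot bad replicates, watching the smallest libraries. If your sorts contain several taxa, normalise and test each separately, or shifts in their abundance will look like regulation.

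Expect a long list, since much of an algal transcriptome cycles daily. Clustering the significant genes on z-scored vst values and ordering them by peak time makes it manageable. If you mainly want phase and amplitude, replace the time factor with sine and cosine terms with a 24 hour period, though this can miss sharp dawn or dusk peaks.

Without spike-ins, you can't see a rise or fall in total mRNA per cell, so describe changes as relative to the typical gene. If per-cell amounts matter next time, add spike-ins to a known number of sorted cells before extraction.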